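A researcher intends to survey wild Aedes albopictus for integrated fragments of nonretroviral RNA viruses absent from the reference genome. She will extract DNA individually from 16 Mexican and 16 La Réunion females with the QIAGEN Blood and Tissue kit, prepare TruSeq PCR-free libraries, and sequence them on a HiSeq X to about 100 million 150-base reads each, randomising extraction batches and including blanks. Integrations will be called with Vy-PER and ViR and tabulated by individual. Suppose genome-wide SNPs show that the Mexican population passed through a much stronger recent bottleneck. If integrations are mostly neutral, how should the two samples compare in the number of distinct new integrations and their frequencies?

Each female yields about 15 Gb of sequence, or roughly 12-fold coverage of a genome of around 1.3 Gb. Some heterozygous integrations in repetitive regions could be missed, but both samples share the same depth, size and calling methods, so this should lower both counts without reversing the comparison.

Neutral integrations drift like other neutral alleles. A strong bottleneck eliminates many rare ones and raises some survivors to high frequency, and a recent one leaves little time for replacements to arise. The Mexican sample should therefore contain fewer distinct new integrations, each shared by more females on average and some possibly fixed. La Réunion should retain more, mostly at low frequencies.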